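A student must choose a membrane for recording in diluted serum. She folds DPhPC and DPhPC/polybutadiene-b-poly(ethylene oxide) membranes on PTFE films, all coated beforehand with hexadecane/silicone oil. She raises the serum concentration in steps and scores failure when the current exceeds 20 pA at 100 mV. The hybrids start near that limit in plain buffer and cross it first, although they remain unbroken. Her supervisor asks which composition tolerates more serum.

A quick ranking would mistake the hybrids' initial leak for damage caused by serum.

1. Why does using one coating fail to make the ranking fair?

The coating can affect the compositions differently. DPhPC seals with either hexadecane or the mixed oils, whereas the hybrid reportedly seals with hexadecane but leaks with the mixture. It may therefore approach the cutoff before meeting any serum.

2. How should she obtain a usable ranking?

She should prepare both compositions in silicone-free chambers on fresh films, using 4% v/v hexadecane in pentane dried for two minutes. After five to ten minutes of membrane equilibration, she should verify bilayer capacitance and require [I(V) − I(0)]/V below about 0.1 nS. Only then should she repeat the serum additions, with equal exposure times.

3. How can she establish that the coating was responsible?

She should test all four pairings of composition and oil without serum, using several independent membranes apiece. A leak unique to hybrids with silicone oil supports that explanation. This matters because the incompatibility has been described only qualitatively, for one copolymer.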